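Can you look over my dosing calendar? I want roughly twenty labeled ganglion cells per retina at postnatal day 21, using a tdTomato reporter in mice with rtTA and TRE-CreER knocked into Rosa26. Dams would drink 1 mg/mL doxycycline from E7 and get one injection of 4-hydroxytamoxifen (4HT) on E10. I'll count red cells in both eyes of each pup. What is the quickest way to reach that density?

Most people would step up the 4HT, but your E7 start will give few or no cells even at high doses. These mice need doxycycline by about E5. Count from the plug, begin at E2–E4, and keep your E10 injection. Labeling is then sparse and dose dependent, although some regimens give none. Beginning at conception lets some cells recombine without 4HT. Pilot E0, E2–E4 and E7 at fixed doses, each with doxycycline-only litters. Then tune doses toward twenty cells on a schedule whose controls stay unlabeled.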